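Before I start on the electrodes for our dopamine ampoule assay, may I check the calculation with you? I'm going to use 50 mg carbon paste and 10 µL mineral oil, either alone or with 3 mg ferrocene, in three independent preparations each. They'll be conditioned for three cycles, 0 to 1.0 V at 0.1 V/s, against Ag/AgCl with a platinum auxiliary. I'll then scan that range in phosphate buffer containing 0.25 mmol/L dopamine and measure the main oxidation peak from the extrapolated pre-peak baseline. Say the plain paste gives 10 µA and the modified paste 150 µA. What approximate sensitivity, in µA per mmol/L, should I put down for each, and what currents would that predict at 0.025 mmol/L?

For the plain paste, put down roughly 40 µA per mmol/L, which predicts about 1 µA at 0.025 mmol/L if the response is linear. For the modified paste, the same arithmetic gives 600 µA per mmol/L and 15 µA, but I wouldn't record either figure.

Ferrocene is itself oxidised at roughly 0.3 V against Ag/AgCl, close to dopamine, and a pre-peak baseline won't subtract an overlapping peak. Is there enough to matter? Your 3 mg is about 16 µmol, whereas a 150 µA peak lasting a second or two needs only a few nanomoles. Three conditioning cycles won't exhaust that supply, so ferrocene could account for the whole extra 140 µA. In that case, diluting the dopamine tenfold would leave you near 140 µA.

Ferrocene might also mediate some dopamine oxidation, but one concentration can't tell you how much. Scan each modified electrode in buffer alone, check that its peak is stable, and then run a dopamine series. The slope of that calibration is your sensitivity.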